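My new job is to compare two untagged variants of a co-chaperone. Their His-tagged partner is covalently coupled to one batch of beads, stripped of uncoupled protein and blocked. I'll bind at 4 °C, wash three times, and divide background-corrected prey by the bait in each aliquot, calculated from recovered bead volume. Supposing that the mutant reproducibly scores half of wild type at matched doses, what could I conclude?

This is a normalised score, so I should ask whether its yardstick can differ between the things compared. If it can, the score mixes two effects. In viral entry screens, dividing by a supposedly universal control envelope inflates results in cells that resist the control, probably because its own route in is blocked.

The pull-down version needs bait that can wash away, and a partner that changes how much does. On metal-affinity beads washed with imidazole, good binders can increase bait retention, so division understates a mutant's defect. My bait has a His tag, but covalent bonds are what hold it. Neither variant can change how much stays on a bead.

I'll keep the usual calculation, and would conclude that about half as much mutant remains bound per bait under these conditions.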